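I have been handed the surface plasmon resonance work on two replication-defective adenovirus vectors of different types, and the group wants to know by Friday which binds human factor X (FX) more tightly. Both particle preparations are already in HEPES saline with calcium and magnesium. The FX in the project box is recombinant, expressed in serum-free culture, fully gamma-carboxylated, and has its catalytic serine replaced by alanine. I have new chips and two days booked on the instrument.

Does the FX need any pretreatment? With plasma-derived material I would worry about traces of active factor Xa, which are reported to disturb measurements on some adenovirus types and not others. That would call for GGACK inhibition followed by dialysis. This protein never came from plasma, though, and it lacks the catalytic serine. Even molecules cleaved at the activation site would not become working proteases. GGACK has nothing to do here, so I will run the ordinary assay.

I will match the FX buffer to the particles, read its concentration at 280 nm, and immobilize as little vector as gives a usable signal. A pilot will let me choose at least four concentrations around each KD, with one repeated. I will inject at 50 µL/min, include a long dissociation, and regenerate with 3 mM EDTA in buffer lacking calcium and magnesium. After subtracting references and blanks, I will fit a global 1:1 model. If the fits hold, Friday's answer comes from comparing koff/kon, with the FX variant stated.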